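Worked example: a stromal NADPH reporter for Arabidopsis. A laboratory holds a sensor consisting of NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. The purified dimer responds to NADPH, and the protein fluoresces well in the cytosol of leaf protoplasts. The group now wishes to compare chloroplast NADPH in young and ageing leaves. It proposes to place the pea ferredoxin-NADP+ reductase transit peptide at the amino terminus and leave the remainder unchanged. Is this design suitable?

The design is suitable. Adding a targeting peptide to an unchanged sensor can fail when the fusion carries a long flexible linker, and NTRC–roGFP2 with 45 residues does not accumulate in chloroplasts or mitochondria. This laboratory's linker, however, is already 30 residues long, a length compatible with both chloroplast targeting and a full NADPH response. Further shortening is unnecessary and could hinder contact between the domains.

The group should therefore build the construct as proposed and carry out the routine checks. Localization is confirmed by imaging against a chloroplast marker. An inactive control is made with the same transit peptide and linker by converting the four NTRC active-site cysteines to serines. Sensing in cells is tested by perturbing NADPH supply, since dithiothreitol and peroxide affect roGFP2 even when NTRC is inactive.

The 405/488 nm excitation ratio is then calibrated by complete reduction and oxidation within the chloroplasts of each leaf type. Untreated samples imaged on the same schedule allow drift to be recognized before young and ageing leaves are compared.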